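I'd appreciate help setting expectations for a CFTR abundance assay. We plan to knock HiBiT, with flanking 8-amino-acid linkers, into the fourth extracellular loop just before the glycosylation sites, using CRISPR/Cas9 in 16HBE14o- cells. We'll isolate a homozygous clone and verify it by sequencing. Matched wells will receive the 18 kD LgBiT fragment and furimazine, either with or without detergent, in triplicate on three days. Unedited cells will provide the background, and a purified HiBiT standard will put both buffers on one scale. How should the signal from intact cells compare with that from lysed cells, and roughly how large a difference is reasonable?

Light requires LgBiT to reach HiBiT. An 18 kD protein cannot cross an intact membrane, so intact cells report surface CFTR, while detergent adds the endoplasmic reticulum, Golgi and endosomal pools. Unedited cells measure background, and the standard corrects for the buffers' effects on the enzyme.

The insertion could impair folding or delivery. However, the fourth extracellular loop is an established, tolerant site for CFTR tags, and flexible linkers with the glycosylation sites retained make severe retention unlikely. If no CFTR reached the surface, lysates would still glow while intact wells sat near background. Mature band C on a blot would confirm processing.

Damaged cells could also expose internal tag and mimic surface protein. In a healthy, washed culture, a few percent of leaky cells would contribute roughly a few percent of the total signal, too little to account for a substantial surface pool.

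Intact cells should therefore read clearly above background but below lysed cells. After background subtraction and calibration, a rough expectation is 30 to 70% of the lysed signal, or about a 1.5- to 3-fold difference. That reflects wild-type CFTR residing partly at the surface and partly in biosynthetic and recycling compartments, with the exact fraction depending on confluence and polarisation.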